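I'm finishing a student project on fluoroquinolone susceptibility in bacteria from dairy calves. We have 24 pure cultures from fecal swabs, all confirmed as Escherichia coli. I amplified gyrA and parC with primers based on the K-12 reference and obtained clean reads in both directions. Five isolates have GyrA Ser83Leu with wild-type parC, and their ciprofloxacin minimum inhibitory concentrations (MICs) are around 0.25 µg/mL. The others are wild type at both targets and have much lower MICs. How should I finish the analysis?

Most people would compare the two genes with the reference and take the substitutions at face value, and that is right for your isolates.

A clean parC read can mislead in Mycoplasma bovirhinis, another organism found in calves, because a divergent homolog called parC′ often carries the Ser80 change and escapes the ordinary primers. Your cultures are E. coli, which normally has one well-conserved parC. You have no reason to add a reaction for a second homolog.

1. Trim the traces, build a consensus for each product and align the translations with K-12.
2. Record GyrA positions 83 and 87 and ParC positions 80 and 84.
3. Tabulate these residues beside the measured MICs.
4. Describe the five isolates as having a single GyrA substitution with reduced susceptibility. Their modest MIC increase is what that genotype usually produces.
5. Report the remaining isolates as wild type in the regions sequenced.

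State in your methods that you examined target-site changes only, and go ahead with the write-up.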